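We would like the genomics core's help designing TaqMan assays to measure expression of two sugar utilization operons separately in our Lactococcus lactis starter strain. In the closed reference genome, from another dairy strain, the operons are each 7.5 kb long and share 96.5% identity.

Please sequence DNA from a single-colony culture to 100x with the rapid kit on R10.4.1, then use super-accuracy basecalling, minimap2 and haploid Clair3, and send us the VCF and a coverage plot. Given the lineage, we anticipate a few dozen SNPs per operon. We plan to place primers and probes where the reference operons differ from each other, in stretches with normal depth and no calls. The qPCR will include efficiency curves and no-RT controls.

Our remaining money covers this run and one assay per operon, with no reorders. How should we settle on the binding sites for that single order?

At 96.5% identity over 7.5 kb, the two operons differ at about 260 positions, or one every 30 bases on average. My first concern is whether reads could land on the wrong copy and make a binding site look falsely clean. Reads reaching well into unique flanking DNA should be placed securely, but many rapid kit reads will lie wholly inside an operon. Their placement depends on differences between the reference copies, and your strain may not preserve all of those. If its few dozen SNPs cluster, and some match the other copy, reads could be assigned to the wrong operon. The pileup would then hold a mixture of bases, which a haploid caller may leave uncalled. Because reads can move in both directions, depth could still look normal. Your rule could therefore pass a site where the very base you need for discrimination has changed.

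With only one order, I would establish each copy's sequence directly, which needs no extra sequencing. We will do the run as requested, assemble the reads de novo, and choose sites where your strain's own two operons differ. Before you order, we will check that reads anchored in unique flanking sequence give nearly uniform support for every primer and probe base, and drop any site that stays mixed.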